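What do my repeats never change? Today's reading on vaccines says that rabbit cohorts given the same formulation can make antibodies of different potency, for unknown reasons. Assaying everything together doesn't help, so an archived comparator group can create a vaccine difference.

In vesicle fusion assays, the signal can depend on which of two populations carries which dyes, perhaps partly because dye moves without fusion. Replicates in one orientation agree regardless. Both results rest on something that was only tried one way.

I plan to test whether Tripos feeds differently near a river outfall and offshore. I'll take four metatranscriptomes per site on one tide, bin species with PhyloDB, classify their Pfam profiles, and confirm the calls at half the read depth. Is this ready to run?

My single cohort, or single orientation, is PhyloDB. Halving the depth keeps it in place, so I could credit the river with a contrast that depends on my reference, or overlook a real one.

The database can flip this genus's predicted mode, probably because reference gaps pass for unexpressed genes. Whether it will alter a contrast between sites needs checking. I'll add a separate EukProt binning of all eight samples, with identical settings, and compare sites within each database. I'll also total each bin's photosynthesis, carbon fixation and digestion transcripts. I'll report a predicted difference only if it appears both times and fits those totals.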